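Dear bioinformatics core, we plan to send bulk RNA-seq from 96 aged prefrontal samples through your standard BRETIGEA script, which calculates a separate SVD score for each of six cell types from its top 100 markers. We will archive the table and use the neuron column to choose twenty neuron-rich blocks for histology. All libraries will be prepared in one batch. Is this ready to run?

Your script turns every available gene list into a score, and it will do so even for a list whose members disagree. In this tissue that happens with oligodendrocyte progenitors, whose markers correlate at around 0.1 and yield estimates that shift with marker choice. That is why we normally omit them when adjusting differential expression.

To mislead you, however, an unreliable score has to feed into your decision. You are selecting on the neuron column alone, which is calculated from neuronal markers without reference to the other columns. Those markers agree well in aged cortex, at about 0.7–0.8. The progenitor column may well be poor, but you would pick exactly the same twenty blocks with or without it. Please go ahead with the standard script.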